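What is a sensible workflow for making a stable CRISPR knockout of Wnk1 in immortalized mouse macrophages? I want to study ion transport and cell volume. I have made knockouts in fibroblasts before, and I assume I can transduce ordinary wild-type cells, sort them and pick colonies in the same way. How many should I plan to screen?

Start with macrophages that already lack ASC, NLRP3 or caspase-1. That choice matters far more than how many colonies you pick. Losing WNK1 increases the ion loss that triggers NLRP3, so in wild-type macrophages the nulls seem to be eliminated during cloning, and even a big screen may return only cells with a working allele. Transport and volume assays can usually do without the inflammasome.

From there, use lentiviral Cas9-GFP targeting exon 1, sort, and screen 30–40 clones by sequencing and western blot. Your chance of at least one hit is 1 − (1 − p)^n, where p is the null fraction and n is the clone count. Taking p as about 0.2, 30 clones puts you above 99%. Treat that p as provisional and recalculate from your own plates, because the supporting evidence is slim. Draw your controls from the same deficient parent.

Should you later need inflammasome responses, skip cloning. Expand immortalized floxed Wnk1 CreERT2 cells, induce with 4-hydroxytamoxifen for 48 hours, and use them promptly.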